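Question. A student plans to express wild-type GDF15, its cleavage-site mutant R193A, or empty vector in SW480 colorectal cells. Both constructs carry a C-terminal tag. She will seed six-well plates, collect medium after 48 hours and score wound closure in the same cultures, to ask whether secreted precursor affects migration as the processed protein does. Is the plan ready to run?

Model answer. The design lets one small change stand for the loss of a whole process. Such blocks mislead when some activity survives and its effects are credited to something else. A receptor inhibitor that silences SMAD1/5 signalling from BMP, for example, only partly silences that from TGF-β, possibly because a neighbouring receptor helps.

For this mutant to mislead, the host must still be able to cut it. Caco-2 cells can: they release mature-sized protein from R193A, possibly by using a second convertase motif at residues 209–212. The label "uncleavable" therefore holds only for lines in which it has been validated.

SW480 is such a line, and is the reference host in which this mutation works. The student should run her three groups as planned and read the mutant as the precursor condition.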